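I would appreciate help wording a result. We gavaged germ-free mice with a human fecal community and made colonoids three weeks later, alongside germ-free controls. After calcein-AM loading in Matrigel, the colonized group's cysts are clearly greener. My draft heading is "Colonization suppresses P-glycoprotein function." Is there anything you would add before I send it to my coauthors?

Change the heading, because P-glycoprotein function could just as well have increased. Colonization can boost both the pump and, strongly, the carboxylesterases that make calcein fluoresce. Ordinary cysts also pump inward, so you image exported dye too.

Write, "Colonoids from colonized mice were brighter; this assay cannot distinguish hydrolysis from efflux." Esterase induction remains only a plausible explanation, so test hydrolysis in your lysates.

Then grow tight monolayers on inserts from each mouse. Measure digoxin permeability both ways, with and without tariquidar, and let the inhibitor-sensitive efflux toward the apical side decide your heading.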